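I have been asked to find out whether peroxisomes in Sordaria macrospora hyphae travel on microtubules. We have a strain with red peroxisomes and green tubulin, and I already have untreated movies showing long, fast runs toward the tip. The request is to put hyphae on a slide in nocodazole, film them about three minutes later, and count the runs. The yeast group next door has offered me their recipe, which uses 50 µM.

That recipe could leave tracks standing, and I would wrongly call the runs microtubule-independent. In the related Podospora anserina, bundles survive even 175 µM, and immediate depolymerization takes about 350 µM. I will make a 33 mM stock in DMSO, so my top dose carries only about 1.1% solvent, and match that in controls. Before counting anything, I will mount hyphae in roughly twofold steps from 30 to 350 µM and choose the lowest dose that clears bundles within three minutes. Evidence is thin and labs' results are mixed, so my own tubulin images must decide.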